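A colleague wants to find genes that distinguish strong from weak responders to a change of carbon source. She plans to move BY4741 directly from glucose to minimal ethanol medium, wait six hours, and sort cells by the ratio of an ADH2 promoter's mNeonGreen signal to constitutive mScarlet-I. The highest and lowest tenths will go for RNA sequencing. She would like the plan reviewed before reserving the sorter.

The gene list depends on the sorting gates, and these gates can pick the wrong cells. This shift dims mNeonGreen unevenly even when its expression is constitutive, while sparing mScarlet-I, so the supposed weak responders can include cells with normal ADH2 activity. Normalising a red reporter to size avoids green altogether, an approach already practised, although not benchmarked for accuracy against the ratio. She should make ADH2-driven mScarlet-I the strain's only red protein, revalidate it under known inducing conditions, and sort single cells on red fluorescence height divided by forward-scatter height.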